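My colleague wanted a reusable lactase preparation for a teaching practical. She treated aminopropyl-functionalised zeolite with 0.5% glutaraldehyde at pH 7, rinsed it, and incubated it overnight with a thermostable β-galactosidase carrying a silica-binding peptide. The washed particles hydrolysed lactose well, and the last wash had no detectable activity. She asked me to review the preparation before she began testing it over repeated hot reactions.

The aminopropyl groups are the deciding detail. They give the support amines that react with glutaraldehyde, leaving an activated surface to which each enzyme molecule can attach covalently. Her routine preparation is appropriate.

A low dose becomes a concern when a peptide holds the enzyme on bare zeolite and crosslinking is short and cold. That surface has no amines and the peptide binds reversibly, so lasting retention depends on joining neighbouring proteins into a network. Building it can take about 10% glutaraldehyde. Her enzyme is anchored directly to the support and needs no such network, so there is no reason to borrow that concentration.

She should go ahead with the reuse test. She can record the starting activity on lactose, recover and rinse the particles after each reaction, and express each cycle's activity as a percentage of the first. As with any new preparation, assaying a particle-free supernatant is a sensible check for released enzyme. Any later adjustment of the dose should come from a titration on this aminated support.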